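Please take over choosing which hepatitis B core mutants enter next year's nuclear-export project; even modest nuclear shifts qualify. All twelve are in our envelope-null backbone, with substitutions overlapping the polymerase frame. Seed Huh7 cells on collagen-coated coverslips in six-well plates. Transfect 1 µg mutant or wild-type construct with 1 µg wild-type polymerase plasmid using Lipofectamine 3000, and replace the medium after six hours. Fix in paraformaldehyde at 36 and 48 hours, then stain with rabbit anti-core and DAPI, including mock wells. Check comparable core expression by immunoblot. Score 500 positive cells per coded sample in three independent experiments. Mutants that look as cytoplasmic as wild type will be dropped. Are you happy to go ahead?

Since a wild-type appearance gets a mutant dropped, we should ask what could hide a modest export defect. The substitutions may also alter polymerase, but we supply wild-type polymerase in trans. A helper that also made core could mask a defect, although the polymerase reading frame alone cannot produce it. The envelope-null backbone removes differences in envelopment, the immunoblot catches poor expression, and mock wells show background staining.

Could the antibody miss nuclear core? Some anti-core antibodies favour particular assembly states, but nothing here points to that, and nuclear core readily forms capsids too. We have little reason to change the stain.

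Could the added polymerase itself move core, though? The virus normally makes far less polymerase than core, needing only about one molecule per capsid, yet we supply equal masses of the two plasmids. Polymerase binds pregenomic RNA and prompts core to package it in the cytoplasm, so an excess could plausibly hold core there. A strong nuclear mutant might still show, while a modest one could look like wild type and be dropped. An already cytoplasmic wild type would give no warning, and neither would a blot of total core. The mechanism and size of the effect are uncertain, but modest shifts are ones we want to keep.

I would change the transfection before going ahead. For every construct, we should use about 125 ng polymerase plasmid with 1 µg core construct, making up the difference with empty vector. We should then drop a mutant only if it also matches wild type with no added polymerase.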